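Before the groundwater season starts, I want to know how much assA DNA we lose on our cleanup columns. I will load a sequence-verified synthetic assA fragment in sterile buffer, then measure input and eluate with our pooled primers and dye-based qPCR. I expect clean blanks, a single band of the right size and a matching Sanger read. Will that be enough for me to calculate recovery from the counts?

With groundwater extracts, those checks can pass while most clusters from reamplified product remain unconfirmed as assA, and I would want the target share of clones before trusting a count. Here, though, my only template is one known fragment. There are no unrelated genes in the tube for the primers to amplify, so cloning would add nothing useful.

I will run the usual standards and check the blanks and melt curves for primer dimers. Then I will divide total copies eluted by total copies loaded and record that as the recovery.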